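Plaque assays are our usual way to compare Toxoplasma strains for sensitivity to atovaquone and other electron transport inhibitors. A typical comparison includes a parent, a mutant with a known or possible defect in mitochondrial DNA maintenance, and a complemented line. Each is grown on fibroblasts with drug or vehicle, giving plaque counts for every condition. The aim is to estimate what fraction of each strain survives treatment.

Plan for about 12 days of continuous treatment. Parasites with impaired mitochondrial DNA repair can survive yet form no plaques by the customary days 5–7, so an early count may score them as dead.

1. Seed about 500 tachyzoites per well on confluent fibroblasts and wait 4–5 hours. This lets invasion occur without drug.
2. Aspirate to remove uninvaded parasites, then add drug or matched vehicle. Try 1.5–3 μM atovaquone, since doses well above the published EC50 can still distinguish strains.
3. Leave the drug on until fixation. A pulse tests the separate ability to recover after washout.
4. Keep scoring plates undisturbed so that plaques stay discrete, and view spares at high magnification on days 5 and 7. Healthy vacuole clusters without clearing mean that you should keep incubating.
5. Fix one treated set on day 5. Many plaques this early suggest resistance, whereas late plaques alone suggest tolerance.
6. Fix vehicle wells, kept on their own plates, at days 5–7, because their plaques may later merge.
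7. Fix the main treated plates together at about day 12, reserving an unfixed well. This is the decisive step, as it gives slow survivors time to become visible. The timing comes from one mutant lineage, so check it on spares for each background and drug. Strains that grow rapidly in drug need no extension.
8. Use methanol and crystal violet, and count under a stereomicroscope to catch small plaques. Report each strain's percent survival as 100 × treated plaques / vehicle plaques, with both fixation times.
9. Retest the reserved survivors. High survival with the same delay favors population-wide tolerance over rare mutants.
10. Run unrelated drugs, such as pyrimethamine, equally long to test specificity. Compare the complement too, allowing for partial rescue because mitochondrial DNA damage can persist.

Late plaques do not reveal whether parasites divided slowly throughout or paused until the drug decayed.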